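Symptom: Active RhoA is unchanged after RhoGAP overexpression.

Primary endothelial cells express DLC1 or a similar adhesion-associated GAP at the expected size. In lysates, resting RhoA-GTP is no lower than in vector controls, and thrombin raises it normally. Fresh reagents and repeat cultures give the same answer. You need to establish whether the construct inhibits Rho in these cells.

The usual remedy is to optimize the pull-down, but even a perfect one reports the cellular total, which can stay high while Rho is blocked at the basal membrane. G-LISA and whole-cell FRET probably share this weakness, though that is untested. Measure the basal pool instead.

1. Coexpress the Rho-GTP relocation sensor dT-2xrGBD with GFP, the tagged GAP or its catalytically dead mutant. Use the lowest sensor level that responds clearly in controls.
2. Seed equally on fibronectin-coated glass.
3. Isolate the basal plane by total internal reflection fluorescence (TIRF), holding focus and angle constant.
4. Acquire at 10-second intervals from 3 minutes before thrombin until 12 minutes after.
5. Calculate F(t)/F0, the background-subtracted footprint mean divided by its prestimulus average.
6. Compare at a preset time, around 2 minutes, in at least three independent experiments.

Local inhibition is supported when only the active GAP flattens the trace and a parallel pull-down still shows activation. If cells retract, check an inert membrane marker. The result does not identify the Rho isoform or prove action at adhesions.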